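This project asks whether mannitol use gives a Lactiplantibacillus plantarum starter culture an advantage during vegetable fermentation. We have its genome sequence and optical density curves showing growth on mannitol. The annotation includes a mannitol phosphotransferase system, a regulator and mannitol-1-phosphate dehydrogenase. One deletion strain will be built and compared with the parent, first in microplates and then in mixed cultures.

We will place the deletion in the first pathway-specific enzyme after uptake that lacks a likely substitute. The candidate is the dehydrogenase gene mtlD, which we will remove in frame after searching the genome for enzymes that could replace it. Removing the transporter is less dependable because phosphotransferase systems share substrates. Another system could supply the intact dehydrogenase and hide most or all of mannitol's competitive value.

This reasoning is carried over from limited evidence in E. coli, so the following checks will determine how we interpret the mutant.

1. We will test for residual growth by inoculating washed cells into defined medium containing the required amino acids and vitamins, with mannitol as the only sugar. Parent and no-sugar controls will run alongside for 72 hours, because an overnight reading can miss slow use.
2. We will measure sensitivity separately, since an enzyme block may trap sugar phosphate and exaggerate the parent's advantage. For each strain in broth, we will calculate R = area under the growth curve with mannitol / area without. A mutant R above one, particularly with extra acidification, will suggest residual use. A value near one will support a clean block, and a value below one will indicate inhibition. Departures will be judged against replicate variation.
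3. If the mutant is inhibited, we will test a mannitol dilution series for a concentration that benefits the parent without impairing the mutant.
4. We will require normal growth on glucose and recovery of mannitol growth when mtlD is restored.
5. We will compete the strains with and without mannitol, providing another carbon source that both can use. The competitive index will be the final mutant-to-parent ratio divided by the initial ratio, and it should be close to one without mannitol.

Should inhibition persist at every useful concentration, we will report the disadvantage as the combined effect of lost nutrition and mannitol sensitivity.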